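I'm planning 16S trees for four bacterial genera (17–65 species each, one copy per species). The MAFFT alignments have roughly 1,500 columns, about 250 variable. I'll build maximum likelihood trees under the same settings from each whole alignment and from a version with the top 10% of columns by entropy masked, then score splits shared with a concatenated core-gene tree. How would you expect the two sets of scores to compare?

The number to look at is how much of your variation the mask removes. Ten percent of 1,500 columns is 150, and since invariant columns have zero entropy, all 150 come from your roughly 250 variable ones. You would be removing about 60% of the variable sites.

The loss of useful information will be greater still. Entropy is highest where alternative bases are each shared by many species, which is just the pattern that supports an internal branch. It is lowest among variable columns where only one or two species differ. Your remaining 100 or so columns will therefore be rich in singletons, which say almost nothing about groupings, and in changes marking very small clades. Fully resolved trees of 17 to 65 species have 14 to 62 internal splits, so there will be very little evidence for each.

Masking could help if the discarded columns were mostly saturated, misaligned or scrambled by recombination. Some hypervariable positions will be, but they would have to mislead more than they inform. Within a genus, 16S divergence is usually only a few percent, alignment is mostly straightforward, and a model with rate variation already discounts fast sites. Shortage of signal is much more likely to be your limit, and entropy cannot distinguish a noisy column from one that cleanly separates two large clades.

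I would expect the masked trees to share fewer splits with the core-gene tree, probably substantially fewer and in most or all four genera, with more near-zero branches and weaker support. The whole-alignment scores may be modest themselves, and a small genus could tie by chance. Use the whole alignments for your main trees, and count the parsimony-informative sites before and after masking to show what was lost. If you want to test noise removal, mask only the columns that are demonstrably poorly aligned.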